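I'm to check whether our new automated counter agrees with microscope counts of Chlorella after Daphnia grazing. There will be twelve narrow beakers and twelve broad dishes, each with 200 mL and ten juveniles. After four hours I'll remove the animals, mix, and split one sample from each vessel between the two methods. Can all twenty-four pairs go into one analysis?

I'd be pooling across containers, and a container can change what an animal does inside it. At equal volume, Daphnia clears less when the water is deep relative to its diameter, probably because it climbs and rests more. The beakers may well finish with more algae. If I were estimating a feeding rate, pooling would blur two different values.

But shape can only mislead me that way if my answer depends on how much was eaten. Each of my comparisons is between two readings of the same suspension, so weaker grazing just moves that pair along the concentration range. I'll keep both vessel types, pool the pairs, and plot their differences against their means as usual.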